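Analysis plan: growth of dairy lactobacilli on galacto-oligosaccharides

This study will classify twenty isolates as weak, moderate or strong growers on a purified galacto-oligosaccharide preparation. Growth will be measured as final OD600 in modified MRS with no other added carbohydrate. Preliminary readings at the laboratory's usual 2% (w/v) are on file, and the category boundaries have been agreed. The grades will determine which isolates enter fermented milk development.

Grades will be assigned only after yield has been measured well below 2%. A single high concentration is adequate if yield levels off with excess sugar, but yield can also peak and fall, leaving the 2% reading short by nearly half. Evidence for this is confined to a bifidobacterium on 2′-fucosyllactose, so we will establish whether it applies here.

1. We will grow a known utilizer and several isolates on 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% substrate. Inoculum and medium strength will be fixed, and each run will include uninoculated blanks, no-sugar controls and lactose controls.

2. We will record complete curves in biological triplicate for about 72 hours, since an early plateau may be followed by a second growth phase.

3. We will plot blank-corrected final OD against concentration. The full collection will be screened near the peak, because too little sugar also lowers yield. A second concentration will be retained because isolates may have different optima.

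4. Every isolate provisionally graded weak or moderate will receive the full series, and its peak will be confirmed in an independent run.

5. We will calculate shortfall as 1 − (OD at the screening concentration / peak OD). Each value will come from that isolate's own curve, and no general multiplier will be applied to the preliminary readings.

6. We will report every OD with its concentration, the peak, and any change of category. Isolates measured at only one concentration will carry a statement that the reading may underestimate maximum yield.

7. If yield declines, we will measure initial and final pH and residual sugar, titrate lactose in parallel, and test a second source of substrate. Acidification will not be assumed, since a simple acid ceiling predicts a flat yield. End-product assays will not replace the series, because product levels can stay similar while biomass changes.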